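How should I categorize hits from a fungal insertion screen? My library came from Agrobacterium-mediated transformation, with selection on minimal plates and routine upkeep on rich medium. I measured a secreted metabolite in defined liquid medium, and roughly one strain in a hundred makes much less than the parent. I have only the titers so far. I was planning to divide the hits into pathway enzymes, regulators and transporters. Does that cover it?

Add categories for auxotrophy, nutrient utilization and general poor growth. It is easy to dismiss auxotrophy after minimal selection, but those plates also held bacteria and untransformed hyphae. These may nourish a deficient colony. The feeding idea is unconfirmed, but selection certainly never showed that your strains grow unaided.

A strain missing a nutrient will nearly always be a low producer. With your hit rate, such strains would be about a hundred times commoner among hits than in the library.

To check, take each hit through a single spore on rich medium and make sure it carries no bacteria. Put matched numbers of washed spores on rich, antibiotic-free selection and screening media, keeping strains apart and including the parent. Read spread and density after a week, and compare several sole carbon sources too.

Good growth confined to rich medium suggests auxotrophy. Confirm it with amino acid, vitamin and nucleobase pools, followed by single compounds, and try ammonium if you use nitrate. Then see whether rescue restores biomass and titer together. Count each category, and assign genes only after complementation or independent deletion.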